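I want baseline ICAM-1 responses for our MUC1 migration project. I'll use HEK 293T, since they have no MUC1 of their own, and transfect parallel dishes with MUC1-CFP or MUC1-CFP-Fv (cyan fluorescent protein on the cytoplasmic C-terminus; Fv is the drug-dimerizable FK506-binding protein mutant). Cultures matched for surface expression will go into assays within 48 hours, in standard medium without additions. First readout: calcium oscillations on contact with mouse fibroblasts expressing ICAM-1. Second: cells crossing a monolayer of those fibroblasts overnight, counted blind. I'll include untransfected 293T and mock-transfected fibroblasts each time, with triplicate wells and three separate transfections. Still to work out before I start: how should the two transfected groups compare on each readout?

The two constructs share the extracellular domain that binds ICAM-1, the cytoplasmic tail that signals through partners such as Src, and the CFP tag. With surface expression matched, the remaining difference is an Fv domain of roughly 12 kDa. Effects of transfection and CFP should largely cancel between these groups, but any effect of Fv would not.

One possibility is that Fv clusters MUC1 without drug. The usual Fv is FKBP12 F36V, which is essentially monomeric until a bivalent ligand bridges two copies, unlike the self-associating F36M variant. Standard medium supplies no such ligand. Confinement at the membrane can favour weak interactions, but they would have to compete with MUC1's own association and the clustering produced by an ICAM-1-bearing cell. A substantial effect is unlikely.

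Another possibility is that Fv obstructs the tail. It sits at the distal end, beyond the larger CFP, leaving the flexible tail and its docking motifs intact. To change either readout, it would have to block access considerably more than CFP already does, which this arrangement gives little reason to expect. Any interference from CFP itself would affect comparison with native MUC1, but is shared by these two groups.

The two transfected groups should therefore respond about equally on both readouts. Each should show stronger calcium oscillations on contact with ICAM-1 fibroblasts, and more cells crossing those monolayers overnight, than untransfected 293T cells do. With mock-transfected fibroblasts, both should fall towards background, which need not be zero. Without dimerizer, MUC1-CFP-Fv should behave like MUC1-CFP, and the planned comparison provides an appropriate baseline for later drug experiments.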